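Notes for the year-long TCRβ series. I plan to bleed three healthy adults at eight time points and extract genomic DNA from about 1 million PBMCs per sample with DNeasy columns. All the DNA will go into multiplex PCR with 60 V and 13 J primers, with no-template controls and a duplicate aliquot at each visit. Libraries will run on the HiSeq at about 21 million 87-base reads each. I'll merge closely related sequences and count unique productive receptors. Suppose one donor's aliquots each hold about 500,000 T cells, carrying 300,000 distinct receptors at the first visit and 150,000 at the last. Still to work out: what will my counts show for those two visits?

Read depth is the first thing to size up, since shallow sequencing could flatten the difference between visits. Your 21 million reads over 500,000 T cells give about 40 reads per cell's productive rearrangement, or perhaps 25 to 30 after nonproductive rearrangements and filtering. Even a template amplified fivefold less than average will usually be seen. Both visits have the same T-cell input, so a single-cell clone gets the same coverage in each, and depth should not set your counts.

Losses during extraction and priming matter more. The same primers and donor make these similar between visits, but they do not cancel exactly, because a single-cell clone is easily lost while an expanded one survives. As a rough illustration, suppose each visit has 30,000 expanded clones, with the rest being singletons. Recovering half the templates would give about 165,000 and 90,000 receptors, a ratio of 1.8 instead of 2. Erasing the difference would take far heavier or markedly unequal losses, and your DNA yields and duplicates should reveal the latter. The roughly 6 µg of DNA should be divided among enough reactions to avoid overloading the PCR.

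Sequencing errors work the other way, adding false receptors to both totals and potentially compressing the ratio. It would take about 150,000 surviving false sequences per library to turn a true twofold difference into 1.5-fold. Most errors lie one or two bases from a more abundant parent, so quality filtering and your merging step should keep the residue well below that.

Your counts should show a clear fall of close to twofold. Expect them to be somewhat below 300,000 and 150,000, very roughly 170,000 to 270,000 and 90,000 to 140,000 depending on recovery, with duplicates much closer to each other than the visits are. That describes richness per 500,000 sampled T cells, rather than the donor's entire repertoire.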